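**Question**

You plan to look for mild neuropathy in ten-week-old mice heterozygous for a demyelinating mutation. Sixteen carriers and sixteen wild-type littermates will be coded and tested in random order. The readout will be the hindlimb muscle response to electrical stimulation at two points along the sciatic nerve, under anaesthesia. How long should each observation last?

**Model answer**

Looking briefly for a mild defect raises the possibility of stopping before it shows. That error requires a sign that emerges during observation. Tail suspension has one: mildly neuropathic mice can keep their legs spread for a minute or two before closing, so distinguishing them from wild types takes six continuous minutes, with angles measured at 1–2 and 4–5.

An electrically evoked response involves no such wait. Faulty myelin slows the very first impulse, and even a slowed response arrives within milliseconds. Use ordinary brief sweeps that capture the whole waveform, at the usual controlled temperature. Divide the distance between stimulation sites by the difference in latency, and compare these velocities between genotypes.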